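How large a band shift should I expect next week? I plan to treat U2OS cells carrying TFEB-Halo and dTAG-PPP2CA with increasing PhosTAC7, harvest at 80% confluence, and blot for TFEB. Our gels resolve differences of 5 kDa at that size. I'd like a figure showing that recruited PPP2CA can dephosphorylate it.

Resolution won't limit you, because full dephosphorylation moves TFEB by roughly 20 apparent kDa, well above your 5.

What gives me pause is that one tether is being trusted to report an enzyme's ability. A tether can fail to support catalysis while disturbing the protein it holds, so the outcome may say little about the enzyme. With PhosTAC7 as your only link, you could wrongly dismiss PPP2CA.

In fact, expect no shift, just a band that weakens with dose. Both PhosTAC7 and its fellow chloroalkane HDPIC deplete TFEB-Halo without detectable dephosphorylation, and nobody has established why. Measure the loss as the entire smear over a loading control.

For your figure, put bromoTAG on TFEB and recruit the same phosphatase with non-covalent BDPIC. Use 100 nM for two hours, adding a 30-minute sample because overexpressed TFEB shifts quickly. Every new pairing needs validating, so include expression-matched H118Q and dTAG-only lines, and show that the band moves only when active enzyme and compound are both present.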